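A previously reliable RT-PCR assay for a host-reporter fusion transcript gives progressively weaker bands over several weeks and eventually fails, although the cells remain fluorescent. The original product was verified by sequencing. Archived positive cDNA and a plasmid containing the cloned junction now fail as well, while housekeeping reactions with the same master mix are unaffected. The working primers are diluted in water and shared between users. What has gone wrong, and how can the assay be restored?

The shared working primers have most likely degraded. Failure of the plasmid and archived cDNA places the fault in the assay, while the housekeeping reactions largely clear the master mix. Unbuffered water, repeated thawing and nucleases introduced during shared use would explain the gradual decline.

Make fresh 10 µM dilutions from the concentrated stocks, or reorder the same sequences. Compare old and fresh pairs side by side on about 1 to 10 pg of plasmid, archived cDNA and a no-template control. Recovery with the fresh pair confirms the diagnosis, and both old tubes should be discarded. A normal absorbance reading does not clear them, because degraded oligos still absorb.

If fresh dilutions fail, have both primers resynthesised. If new primers also fail, check whether the saved cycling program has been edited, then run an annealing gradient with fresh master mix on another cycler. A demanding amplicon can expose a marginal reagent or block that a short housekeeping product tolerates.

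To prevent a recurrence, keep 100 µM stocks in 10 mM Tris, pH 8, with 0.1 mM EDTA at −20 °C, and give each user small working aliquots in the same buffer. Use filter tips and handle the plasmid away from the setup area. Retest any samples scored as weak or negative since the decline began.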